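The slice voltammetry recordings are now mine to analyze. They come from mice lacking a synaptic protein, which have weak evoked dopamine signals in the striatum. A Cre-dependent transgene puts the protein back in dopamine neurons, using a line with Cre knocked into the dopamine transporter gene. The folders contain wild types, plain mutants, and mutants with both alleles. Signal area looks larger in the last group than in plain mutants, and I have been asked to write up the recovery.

I notice that only the recovered group carries Cre. That insertion can reduce transporter expression, and slower dopamine clearance could enlarge the signal with no help from the restored protein. Conversely, any harm from the allele would hide real rescue. Plain mutants cannot separate these effects.

I need mutant littermates with the same single Cre allele and no transgene. I will average recordings within each mouse, then subtract that group's mean from the rescue group's mean and calculate a confidence interval. That difference is what I can credit to the transgene.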